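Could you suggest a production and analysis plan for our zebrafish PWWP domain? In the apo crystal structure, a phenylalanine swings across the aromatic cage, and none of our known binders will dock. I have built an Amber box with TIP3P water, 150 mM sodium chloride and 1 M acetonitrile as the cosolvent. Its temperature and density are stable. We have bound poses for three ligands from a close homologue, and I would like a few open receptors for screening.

You can take that box straight into ordinary cosolvent production. Molar probe solutions need extra care when the probe is aromatic, because the rings may pile together, charged or not, and deplete the supply of free molecules. That is the reason some protocols put repulsive dummy sites at ring centres. Acetonitrile is small, water-miscible and has no ring, so that reason does not apply. The aromatic residues in your cage do not change this.

1. Start ten independent 20 ns simulations from the equilibrated system, assigning fresh velocities to each. Several starts give the phenylalanine several chances to move.

2. Treat the first 10 ns of each as mixing time. During your normal trajectory inspection, see that the domain stays folded and the cosolvent has spread through the water.

3. Pool the remaining 100 ns, superimpose the protein, and group the frames by cage side-chain RMSD. Using the whole protein would let unrelated loop motion hide the change you want.

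4. Examine sparsely populated groups as carefully as the largest. The cage will probably be shut most of the time, so your best receptor may be uncommon.

5. Select open representatives using cavity volume, a cross-cage distance involving the phenylalanine, and your own inspection of the structures.

6. Remove the solvent and dock the three binders. Favour receptors that give poses less than 2 Å RMSD from the aligned references, bearing in mind that those come from a homologue.

Neutral probes can open aromatic cages, but they may miss a shape associated with a particular ligand. It is therefore worth following up with a separate series using a probe that resembles your binders, assessing its mixing when you build that system. The acetonitrile series can start now with its present parameters.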